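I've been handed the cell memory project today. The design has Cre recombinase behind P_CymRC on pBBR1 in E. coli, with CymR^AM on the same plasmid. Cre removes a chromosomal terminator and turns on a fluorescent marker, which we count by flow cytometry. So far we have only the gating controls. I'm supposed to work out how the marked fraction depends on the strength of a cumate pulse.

The AM allele catches my eye. Its S110G and A171V substitutions mean more leak on pBBR1 and fewer usable intermediate doses. Stray Cre marks cells permanently, so subtracting background won't recover the unmarked population.

I'll change both residues back, to Ser110 and Ala171, and keep P_CymRC and the codon-optimized gene. That should be tighter than switching to the canonical circuit, but I'll compare all three by counting marked cells during growth without cumate. If marks still accumulate too quickly, I'll try an integrated single copy and count again before running pulses.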